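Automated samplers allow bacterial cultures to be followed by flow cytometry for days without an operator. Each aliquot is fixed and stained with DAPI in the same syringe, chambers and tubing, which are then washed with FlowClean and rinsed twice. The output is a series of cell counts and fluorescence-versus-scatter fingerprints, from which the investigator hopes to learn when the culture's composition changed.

Prepare the wash as one part FlowClean to 99 parts ultrapure water, and keep both water rinses. At 10% or full strength, the cleaner can distort fingerprints and mimic biological change, probably because residue acts on the following sample. Undiluted cleaner also clears cells scarcely better than water does. Allow for about 1–4% carryover even with the 1% wash; 0.1% is unrealistic. Since support for this dilution is limited, verify it locally by running water blanks after samples and comparing fingerprints with manually stained and water-washed controls.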